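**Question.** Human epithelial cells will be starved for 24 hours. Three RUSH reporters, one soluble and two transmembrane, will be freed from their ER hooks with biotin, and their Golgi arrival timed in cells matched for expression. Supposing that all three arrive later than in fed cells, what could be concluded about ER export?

**Model answer.** Overexpression is an unlikely explanation, since expression is matched.

However, the three measurements start in the same way, and tests with a common vulnerable step can be wrong in unison. Two antibody-based maps of a protein's binding to DNA can omit the same occupied sites, possibly because other proteins obstruct both.

Here each arrival time includes biotin uptake and unhooking. If starvation slows either, all three reporters will make export look slower than it is. We could conclude only that these RUSH reporters are delayed.

Indeed, RUSH can remain slow after a day's starvation while independent assays look normal, though whether release or cargo sorting is responsible is unknown. Add an aggregated FKBP cargo, released with 50 µM SLF ligand, and endogenous SNAP-tagged ERGIC-53, which needs no trigger. Include two-hour starvation to check that each detects slowing, and claim a general defect only if both agree with RUSH.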